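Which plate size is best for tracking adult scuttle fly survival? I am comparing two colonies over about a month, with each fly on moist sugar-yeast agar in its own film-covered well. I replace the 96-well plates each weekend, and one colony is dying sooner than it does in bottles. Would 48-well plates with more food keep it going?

Keep your current size and give both colonies new plates every two to three days. The likely trouble is condensation building up under the film. In fruit flies, droplets appear to kill susceptible strains while others do fine, which can create a false longevity gap. Fresher plates improve survival, whereas extra room does not and may hurt ageing adults. I am extrapolating to scuttle flies, so run both schedules alongside bottles for the full month, and look for bodies stuck to wet surfaces.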